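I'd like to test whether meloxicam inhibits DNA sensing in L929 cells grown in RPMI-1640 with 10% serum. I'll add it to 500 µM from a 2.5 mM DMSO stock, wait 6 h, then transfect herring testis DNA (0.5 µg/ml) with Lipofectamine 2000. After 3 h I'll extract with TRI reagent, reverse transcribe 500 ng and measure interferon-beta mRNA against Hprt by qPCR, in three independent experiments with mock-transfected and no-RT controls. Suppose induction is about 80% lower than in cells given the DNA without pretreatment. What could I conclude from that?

Let's stand where the cell is when the drug arrives. Reaching 500 µM from a 2.5 mM stock is a fivefold dilution, so our medium becomes 20% DMSO, roughly 2.8 M. Cells usually tolerate about 0.1–0.5%, and even a few percent can disturb them over hours.

Within seconds, water rushes out and the cell shrinks. DMSO then enters, disturbing membranes, proteins and the cytoskeleton. Over six hours at 37 °C, we expect rounding, detachment and extensive death. If we change the medium before transfection, the DMSO-loaded survivors swell abruptly, and if we don't, they spend another three hours in it. Either way, the DNA meets cells that are poorly able to take it up or mount a transcriptional response. Our comparison cells have experienced none of this.

Could normalisation rescue us? Taking 500 ng of RNA and dividing by Hprt corrects for how much material we recover, but injured cells can retain old Hprt mRNA while making almost no new interferon-beta mRNA. The mock and no-RT controls cannot distinguish that from inhibition. Meloxicam itself might also be toxic at 500 µM, which needs checking, but the solvent alone is easily enough to explain an 80% drop or more.

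We therefore could not conclude that meloxicam inhibits DNA sensing, because the likeliest explanation is DMSO toxicity. Adding a 20% DMSO control would only compare two damaged cultures. We need a much stronger stock, such as 100 mM if it dissolves fully, giving 0.5% DMSO, with the same solvent concentration in every control. We should then test several doses, check for precipitation, measure viability at nine hours, and transfect poly(I:C) in parallel. A reduced DNA response in healthy cells with an intact poly(I:C) response would support selective inhibition of DNA sensing.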